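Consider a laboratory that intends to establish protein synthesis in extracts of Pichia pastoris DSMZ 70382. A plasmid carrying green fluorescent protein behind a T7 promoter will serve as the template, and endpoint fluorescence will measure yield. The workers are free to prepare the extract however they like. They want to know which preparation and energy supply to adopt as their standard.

Fluorescence accumulates as the extract makes protein, a process that requires continual regeneration of ATP. Each reading therefore describes an energy source in one particular extract. In crude lysate of this strain, fructose-1,6-bisphosphate (FBP) gives about twice the reporter yield of creatine phosphate with creatine kinase, though careful tuning of the latter could narrow the gap. In gel-filtered lysate, creatine phosphate wins. Filtration may cause the reversal, but so could differences in reporter, readout or batch. In any case, desalting first and screening afterward risks rejecting FBP.

Begin by resuspending washed cells at 1 mL per gram in 30 mM HEPES (pH 7.4), 100 mM potassium acetate, 2 mM DTT and protease inhibitors. Disrupt them cold with 0.5 mm zirconia beads, initially for two 15-second cycles. Centrifuge at 1,500 g for five minutes, then spin the supernatant at 8,000 g for ten. Without filtering or dialyzing, add yeast tRNA to 5 µg/mL and RNase inhibitor to 150 U/mL.

Next, assemble reactions containing 35% lysate, 40 mM FBP, 7.6 mM magnesium acetate, 60 mM HEPES, 141.5 mM potassium acetate, 0.5 mM ATP, 1 mM other nucleoside triphosphates, 0.1 mM amino acids, 0.25 mM spermidine, 5 µM polyG and 1 mM DTT. Supply template and T7 RNA polymerase as usual, incubate, and read against a no-template control.

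Resist adding supplements. NAD lowers yield at 0.33 mM, while 0.15 mM cyclic AMP and 20 mM phosphate produce no detectable improvement. Any further tuning should vary FBP together with magnesium, HEPES and the non-ATP nucleotides, because their effects interact.

Creatine phosphate remains sensible for applications that demand filtered lysate. This laboratory has no such requirement, so it should standardize on crude lysate with FBP and save both the column step and the cost of kinase.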